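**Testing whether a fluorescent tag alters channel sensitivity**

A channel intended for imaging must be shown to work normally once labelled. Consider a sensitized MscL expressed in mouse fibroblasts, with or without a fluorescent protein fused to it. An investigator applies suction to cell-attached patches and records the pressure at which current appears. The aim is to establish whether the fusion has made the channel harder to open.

Agreement between initial thresholds does not establish equivalence. Fresh patches often produce partial responses, whose small, noisy events reveal little about channel sensitivity. The investigator should therefore repeat the ramp, roughly ten times to about 150 mmHg with 6–10 MΩ pipettes, seeking several full responses. These are larger and steadier, and they terminate sharply on release. Sweeps are classified blind, and constructs are compared on each cell's mean full threshold. Partial values are reported separately and never fill gaps. Because the supporting evidence is sparse and neuronal, fibroblast results should be confirmed after excision.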